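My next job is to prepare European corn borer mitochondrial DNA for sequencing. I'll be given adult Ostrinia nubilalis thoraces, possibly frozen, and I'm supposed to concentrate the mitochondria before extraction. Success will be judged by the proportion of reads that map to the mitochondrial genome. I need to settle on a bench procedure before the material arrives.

The main thing is to avoid pouring away the useful part. Once debris has been removed at 1,000 × g, it would be easy to treat the 6,000 × g pellet as my product, but in these thoraces it carries abundant nuclear DNA. Its supernatant gives a 13,000 × g pellet that is hundreds of times richer in mitochondrial relative to nuclear DNA.

I'll need 1 mL of cold buffer for every three thoraces, made with 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl at pH 7.8. After homogenizing, each of the three spins takes 10 minutes at 4 °C. Freezing won't stop this working, and I can expect to go from below one percent mitochondrial reads to around a quarter.

Is the middle spin essential? It takes some mitochondrial DNA out along with the nuclear material, and it hasn't been shown to beat going directly to 13,000 × g. Still, the full sequence works in this moth. I'll follow it, pipette the 6,000 × g supernatant into a clean tube and extract what comes down at 13,000 × g.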